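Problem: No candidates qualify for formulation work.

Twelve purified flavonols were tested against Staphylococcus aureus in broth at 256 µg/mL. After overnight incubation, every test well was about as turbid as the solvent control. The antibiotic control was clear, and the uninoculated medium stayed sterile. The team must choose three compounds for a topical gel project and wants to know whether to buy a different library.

Possible cause: The screen may have overshot. Some flavonols inhibit S. aureus within a narrow window, with growth returning at two to four times the minimum inhibitory concentration (MIC). Others need more than 256 µg/mL.

Remedy: Retest before replacing the library.

1. Relabel the existing results "no inhibition at 256 µg/mL; MIC not determined," adding the incubation time.
2. Test each compound in twofold steps from 8 to 512 µg/mL, with constant solvent and matching cell-free blanks. Read every well.
3. Calculate percent inhibition at each dose as 100 × [1 − (test − compound blank)/(solvent control − medium blank)]. Advance anything reaching about 50% at any dose, even if higher doses fail.
4. Repeat hits across 2–512 µg/mL, going lower if the bottom well is inhibited. Confirm reversals with hourly OD600 readings for 24 hours.

Choose gel candidates using both the lowest concentration that reproducibly prevents growth and any higher concentrations that permit it. Evidence for reversal is limited and laboratories disagree, so check the strains your project will use.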